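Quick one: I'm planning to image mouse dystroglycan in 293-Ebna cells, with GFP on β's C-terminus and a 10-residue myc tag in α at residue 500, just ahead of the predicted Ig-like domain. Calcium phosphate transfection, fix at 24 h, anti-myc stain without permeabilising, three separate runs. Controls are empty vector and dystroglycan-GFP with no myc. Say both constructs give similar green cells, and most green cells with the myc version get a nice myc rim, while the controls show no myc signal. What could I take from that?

You could conclude that the myc-tagged dystroglycan is expressed and reaches the surface of 293-Ebna cells, with the tag at residue 500 exposed and accessible to antibody. The similar GFP patterns would also suggest that the insertion doesn't grossly disturb expression or distribution.

Antibody can't cross an intact membrane, so a rim on unpermeabilised cells puts the epitope outside, where α-dystroglycan belongs. The empty vector control rules out ordinary background and antibody sticking to calcium phosphate precipitate. The construct without myc rules out GFP bleed-through and cross-reaction with overexpressed dystroglycan. Seeing rims on most green cells in three runs makes this the construct's typical behaviour.

Fixation can make some cells leaky, so could the antibody be seeing protein stuck inside? Assuming you use ordinary formaldehyde fixation, that wouldn't explain this result. Retained protein would have its myc tag within the ER or Golgi lumen, and any antibody that reached it would give a reticular or perinuclear pattern. A clean outline on most expressing cells is what surface protein looks like. Some internal GFP would be normal 24 hours after transfection, since plenty of protein is still passing through the secretory pathway.

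The result also makes structural sense. Your tag sits between the mucin-like region and the predicted Ig-like domain, where a short insertion has a good chance of being tolerated, and it is roughly 150 residues upstream of the α/β cleavage site. A badly misfolded protein would largely be held in the ER.

Cleavage, glycosylation and laminin binding are separate questions, which you would address with blots and an overlay if later work depends on them. For imaging, you would have a working double-tagged construct, with GFP reporting the total pool of tagged β and its precursor, and myc reporting the α portion at the cell surface.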